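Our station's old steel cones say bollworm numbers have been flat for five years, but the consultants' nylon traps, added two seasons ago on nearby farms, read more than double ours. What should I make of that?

My best bet is that the traps, farms or lures differ, rather than that bollworm has doubled. First confirm that both sets are reported as moths per trap per night, then consider these causes:

- Their traps may be easier to see. Males seem to use brightness as well as scent at night, and bare steel can catch under half as many as white nylon. That could explain your whole gap, though nylon doesn't win everywhere.

- Their sites may have more moths. Traps beside silking corn or flowering cotton can far outcatch a fixed station site, especially one that has become sheltered.

- Their lures may be better or fresher. Compare suppliers and storage, and change yours every two weeks.

- Your cones may be leaking. Repair torn mesh, bent tips and loose tops, since gradual wear could hide a real increase.

- They may be counting lookalikes, so examine a week's catch together.

To settle it, run both trap types at the station and on one or two farms, about 50 m apart with the same lure lot, swapping positions twice weekly for a month during a flight. If the gap follows the farm, it is location, and if it vanishes, suspect lures or counting. If it follows the nylon, check your cones for leaks and wrap a spare in white cheesecloth, entrance open, to see whether that narrows it. Leave your long-term cones bare, since wrapping would break the series and any thresholds based on it.

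Meanwhile, keep the two series separate and compare their peak dates. Your flat trend describes the station only, and spray decisions should rest on egg and larval scouting.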